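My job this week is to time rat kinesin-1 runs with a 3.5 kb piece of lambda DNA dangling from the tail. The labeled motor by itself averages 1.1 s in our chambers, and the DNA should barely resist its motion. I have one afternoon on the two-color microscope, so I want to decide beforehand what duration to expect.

I should expect about 1.6 s despite the negligible drag. Slowly diffusing DNA keeps a detached motor close, probably letting it rebind too quickly to see, so consecutive runs merge. The factor of about 1.5 is weakly established, so I will leave room for doubling and measure it. I will label the DNA, fit motors with and without it using the same duration cutoff, and bootstrap the ratio. Shorter DNA should shrink that ratio. I cannot reuse it for a stretched tether, where detachments become visible backward slips.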